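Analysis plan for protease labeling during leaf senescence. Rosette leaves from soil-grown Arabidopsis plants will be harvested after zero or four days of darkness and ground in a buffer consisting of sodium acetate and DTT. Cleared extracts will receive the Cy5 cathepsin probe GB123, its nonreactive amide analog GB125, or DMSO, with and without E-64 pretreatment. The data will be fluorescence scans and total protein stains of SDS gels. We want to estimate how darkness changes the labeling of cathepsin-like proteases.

The samples consist of leaf tissue in acetate and DTT, so no serum albumin enters at any stage. Where it is present, as with cells cultured in serum, non-quenched Cy5 probes can label it without their warhead. The result is a strong band near 66 kDa that withstands SDS-PAGE in active and amide lanes alike. That cause is absent here, and we will use GB125 as a conventional negative control.

We will load equal protein and scan whole gels below saturation. Because this is a new system for the probe, we will confirm that the amide lanes resemble the DMSO lanes, and investigate any additional band. A GB123 band will count as protease activity if E-64 suppresses it and GB125 does not label it.

Each qualifying band will be corrected for local background and normalized to total protein. We will report the ratio of darkened to untreated leaves with a 95% confidence interval, calculated on log intensities with the plant as the replicate. No albumin correction or quenched probe is required.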